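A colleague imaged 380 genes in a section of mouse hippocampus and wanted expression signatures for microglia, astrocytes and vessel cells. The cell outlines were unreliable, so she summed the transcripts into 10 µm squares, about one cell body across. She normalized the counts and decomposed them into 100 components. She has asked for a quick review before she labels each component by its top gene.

First count the genes behind each component. Run independent component analysis at 10, 20, 30, 40, 60 and 90 µm, calling a gene a contributor when its loading lies at least three standard deviations from that component's mean. Plot the fractions of components with one contributor and with at most three, and choose a width safely above their sharp rise. Her squares hold sparse cell fragments, so a component labeled as microglia could describe just one gene. Around 40 µm, scattered cell types can still emerge as multigene signatures, because the analysis unmixes overlapping sources.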